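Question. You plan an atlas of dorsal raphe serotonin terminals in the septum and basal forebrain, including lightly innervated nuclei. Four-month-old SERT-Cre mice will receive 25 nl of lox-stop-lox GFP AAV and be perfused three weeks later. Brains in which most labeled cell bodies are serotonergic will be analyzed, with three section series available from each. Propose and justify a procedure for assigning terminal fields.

Model answer. The label is delivered indiscriminately, and only repression keeps it out of sight in the wrong cells. Repression generally lowers output without abolishing it, so a large repressed population can yield appreciable signal. The Ai65F mouse shows a similar pattern, by an unknown mechanism: its stop-cassette reporter marks certain blood vessels even with no activating recombinase.

Here the repressed population is the non-serotonergic majority of dorsal raphe neurons. Counting every green axon would overestimate the projection, and a lightly labeled nucleus might enter the atlas on stray fibers alone.

Because Cre-dependent AAVs of both lox-stop-lox and FLEX design leak, a cell body count is insufficient: roughly 1–10% of labeled ascending axons may still be non-serotonergic. I would locate tortuous, varicose fibers in one series using nickel-DAB. I would incubate its neighbor for 48 hours at 4°C with antibodies to GFP (1:1,000), serotonin transporter (1:5,000) and serotonin (1:5,000), then collect confocal stacks of every candidate. Since genuine axons can stain weakly, GFP-only fibers would be recorded as unconfirmed. A field would be assigned only where transporter or serotonin labeling accompanies its GFP axons across successive planes.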